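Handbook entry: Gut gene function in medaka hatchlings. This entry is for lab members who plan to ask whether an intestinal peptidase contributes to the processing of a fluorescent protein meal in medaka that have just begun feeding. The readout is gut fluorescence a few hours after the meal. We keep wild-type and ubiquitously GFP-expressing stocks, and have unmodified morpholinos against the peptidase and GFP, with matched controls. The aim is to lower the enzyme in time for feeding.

Oligo injected into eggs becomes diluted as fish grow, but gavage or a conjugate may be unnecessary. In zebrafish at 6 days post fertilization, ordinary morpholino added to the water partially knocks down gut genes, enough to change a phenotype. That does not establish it for medaka, so check delivery first.

1. Soak GFP-expressing siblings for 48 hours in 20 µM anti-GFP or control oligo. Use untagged oligos, because fluorescein overlaps with GFP.
2. Compare intestinal fluorescence blind, so that expectation cannot sway the scoring. Dimming relative to the control shows that active oligo gets in.
3. If the gut dims, soak wild-type hatchlings in 20 µM peptidase oligo for 24 hours. Allow longer if the enzyme is stable, because existing protein must decay.
4. Soak siblings in the matched control, to account for oligo exposure itself.
5. Keep the oligos in the water during the meal, so that exposure covers the challenge.
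6. Read the outcome as a partial knockdown. Residual enzyme could sustain normal processing, so if the groups look alike, keep the peptidase on the candidate list.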